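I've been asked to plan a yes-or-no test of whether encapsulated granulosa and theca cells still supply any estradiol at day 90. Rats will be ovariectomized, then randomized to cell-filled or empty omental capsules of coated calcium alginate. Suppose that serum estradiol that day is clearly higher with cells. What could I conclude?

Estradiol from ovarian remnants is the usual objection, but randomizing after surgery gives both groups the same risk.

I also notice that a material will sit in the body for months, where it might change and curb secretion from living cells. In these capsules estradiol can ebb from day 40-60, possibly through calcification, while progesterone and gonadotropins give no warning. Labs get different results, so a claim of constant output would need weekly checks.

To mislead me, though, that decline would have to affect a claim about steadiness, or one based on indirect signs. I am measuring estradiol itself and asking only whether any is supplied. A fall cannot create an excess over controls. I'll run the day-90 comparison as planned and, given that result, answer yes.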